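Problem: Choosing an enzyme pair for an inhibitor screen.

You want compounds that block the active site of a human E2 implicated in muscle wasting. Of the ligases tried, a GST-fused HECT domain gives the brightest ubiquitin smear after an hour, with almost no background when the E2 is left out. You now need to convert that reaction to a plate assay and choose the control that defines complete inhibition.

Before scaling up, establish that the signal depends on the E2's active site. A truncated HECT ligase can generate conjugates with an E2 incapable of carrying ubiquitin, yet stay silent without it. Such an assay could miss the inhibitors you want. Evidence for this behavior is narrow, so test your own pair.

Replace the catalytic cysteine with alanine, since serine can still accept ubiquitin. Purify the mutant identically and verify folding. Incubate each form at 2.5 µM with 300 nM E1, 20 µM ubiquitin and 5 mM ATP in magnesium buffer for up to ten minutes at room temperature. Only wild type should gain about 8.5 kDa on a nonreducing gel, and reduction should reverse the shift.

Next, compare equal concentrations with the ligase. If only wild type smears, proceed, using the mutant to define complete inhibition. If both smear, try shorter incubations, less protein, full-length ligase or a compatible RING ligase.

For a UBE2N-type target, measure charging without its partner and ligase activity both ways. Inspect monoubiquitinated products and free chains before discarding a pairing.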